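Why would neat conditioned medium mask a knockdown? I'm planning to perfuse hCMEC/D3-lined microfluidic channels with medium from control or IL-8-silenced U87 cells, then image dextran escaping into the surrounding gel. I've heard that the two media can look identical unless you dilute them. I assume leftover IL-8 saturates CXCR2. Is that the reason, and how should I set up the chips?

It could be, but the reason hasn't been established. What is known is that U87 medium activates ERK in these cells even at 1:50. At 1:20, knocking down IL-8 cuts the induced permeability, stops VE-cadherin redistribution and takes phospho-ERK partway down. There is only thin evidence that those differences disappear in neat medium.

Saturation by leftover IL-8 is one explanation. Another is that Gro-α and VEGF partly make up for its loss. A third is that silencing reduces cell number or overall secretion, leaving a generally weaker medium whose weakness shows only on dilution. A gap that opens after dilution therefore wouldn't prove your explanation.

Your chips use the same cells and medium as a dish assay, so testing only neat medium carries the same risk of missing a contributor. The setup is the same whichever explanation holds.

1. Harvest from equal numbers of U87 cells, and use an ELISA to confirm IL-8 loss with several independent siRNAs.
2. Most importantly, give parallel channels neat control medium, neat knockdown medium, and each medium diluted 1:20 in the same serum-free base. Add channels with that base alone. Keep the flow equal, and report both strengths.
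3. Use starved endothelium, and measure escape of 40 kDa FITC-dextran (1 mg/mL) at 1 hour. If you stain VE-cadherin, fix separate chips at 5–15 minutes, because it has largely recovered by 30.

If the neat media clearly differ and you only want to know whether IL-8 contributes, you're done.

If neither strength separates them, 1:20 may still be too strong, so first try adjusting it until control leak is partial. If there is still no gap, preincubate the medium with IL-8 neutralising antibody at 2 µg/mL. That reduces the hCMEC/D3 response to U87 medium, as does blocking CXCR2 with 200 nM SB225002, given to the cells 45 minutes beforehand.

If only diluted media separate, run further chips at that dilution, spiking recombinant IL-8 into the knockdown medium to match the diluted control. If leak comes back to the control level, assign the difference to IL-8 at that dose.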